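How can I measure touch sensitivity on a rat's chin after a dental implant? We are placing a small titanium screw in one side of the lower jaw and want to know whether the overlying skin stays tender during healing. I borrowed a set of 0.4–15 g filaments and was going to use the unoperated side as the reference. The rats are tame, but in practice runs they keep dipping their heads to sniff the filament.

Give them something else to do. Over roughly 12 days, train them to stand up and nibble a biscuit continuously from your fingers, which presents the chin. Get filaments reaching 40 g, because thresholds while eating can average 16–32 g and yours would often top out.

Judge each side against its preoperative values and shams. After nerve constriction, the unoperated threshold can rise, making an unchanged operated side look tender. Whether implants do this is unknown, so plot the sides separately. Also check that jaw soreness has not altered feeding.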